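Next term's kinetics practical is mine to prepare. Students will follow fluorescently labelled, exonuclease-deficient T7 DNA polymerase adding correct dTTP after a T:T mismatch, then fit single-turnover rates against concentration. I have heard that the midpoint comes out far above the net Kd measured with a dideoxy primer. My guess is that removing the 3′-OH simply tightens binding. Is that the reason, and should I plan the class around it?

The gap is real in this exact system, and it exceeds tenfold. My guess probably covers about a factor of three, which leaves four- to fivefold. A second, loosely bound nucleotide might accelerate incorporation, but that has not been demonstrated. Differences between assay conditions or wrongly assigned fluorescence phases could also be responsible.

So I must plan for the gap without teaching my explanation as the answer. Students will get a convincing hyperbola, and release is roughly thirty times faster than extension, so their textbook reasoning will tell them to write Kd. That would likely make binding with the normal primer look severalfold too weak.

I can demonstrate an equilibrium titration on the dideoxy substrate, keeping their label, buffer, free Mg2+ and temperature. I will start at least fiftyfold below their midpoint and continue until the signal, corrected for inner filtering, levels off. That exposes the disagreement. Estimating the normal primer's affinity would take stopped-flow traces fitted jointly with product formation, which is too much for one afternoon.

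The worksheet will have two separate boxes, "Km, normal primer" and "net Kd, dideoxy primer".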